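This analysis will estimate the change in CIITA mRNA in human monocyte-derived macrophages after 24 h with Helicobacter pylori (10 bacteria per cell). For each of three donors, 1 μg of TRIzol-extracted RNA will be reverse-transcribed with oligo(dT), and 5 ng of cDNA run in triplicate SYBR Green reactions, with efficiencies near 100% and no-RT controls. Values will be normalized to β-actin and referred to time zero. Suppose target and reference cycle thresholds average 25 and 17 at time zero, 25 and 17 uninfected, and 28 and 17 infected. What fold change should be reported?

The calculation rests on the difference between target and reference cycle thresholds. This is 25 − 17 = 8 at time zero, 8 in uninfected cells at 24 h, and 28 − 17 = 11 in infected cells. Relative to time zero, ΔΔCt is therefore 0 without infection and 3 with it. At efficiencies near 100%, each cycle represents a factor of two.

The main concern is that infection might alter β-actin mRNA, since activated macrophages remodel their cytoskeleton. For normalization alone to create this result, β-actin would have to rise eightfold, which would bring its threshold forward by three cycles at equal input. Instead, the same amounts of RNA and cDNA give a threshold of 17 in every condition. A real rise could be hidden only by an almost exactly compensating loss of input or reverse-transcription yield, which is unlikely. The raw CIITA values also show the full three-cycle shift without any normalization.

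Bacterial RNA could contribute to the 1 μg and dilute the host RNA. However, ten bacteria contain roughly a picogram or less, against something like ten picograms or more in a macrophage. Any dilution would also affect both host transcripts equally and cancel in the ratio, and the steady β-actin threshold shows that it is small.

The fold change to report is 2^−3 = 0.125 relative to time zero, meaning an eightfold decrease, or 87.5% less CIITA mRNA, after 24 h of infection. Uninfected cells remain at 1.0, so the same eightfold decrease holds against the time-matched control and is not explained by time in culture.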